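Why might a bacterium stripped of a defence against foreign DNA be no easier to transform? Removing an entire restriction–modification locus also removes a methyltransferase, which may have kept another nuclease silent. That enzyme now attacks methylated plasmids, and colony counts understate what the original defence did.

And why does annexin A2 on serum-grown endothelial cells still get cut when plasmin is inhibited? A second protease leaves a nearly identical fragment, and preserving the protein takes inhibitors of both. Neither colonies nor bands readily show that a different agent is now responsible.

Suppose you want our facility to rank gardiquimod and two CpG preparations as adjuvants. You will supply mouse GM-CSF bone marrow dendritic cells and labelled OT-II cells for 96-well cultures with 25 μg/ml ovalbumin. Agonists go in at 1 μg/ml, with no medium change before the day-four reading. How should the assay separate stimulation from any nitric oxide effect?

Subtracting one influence from a net response works only if nothing else produces the same effect. Here something does. TLR7 and TLR9 agonists induce prostaglandin E2 along with nitric oxide, and both stop T cells dividing. Like the second protease, and unlike the awakened nuclease, the prostaglandin is there before you intervene. Blocking nitric oxide alone will rescue little, inviting the mistaken verdict that it is unimportant and your agonists stimulate poorly.

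We ask for four versions of every condition from setup: solvent, 40 μM L-NMMA for nitric oxide synthase, 10 μM indomethacin for cyclooxygenase, and the two together. We divide responses by the corresponding antigen-only value, because inhibitors lift that too.

You will receive the doubly inhibited response as an estimate of stimulation, and the uninhibited response, nitrite and prostaglandin E2 as measures of suppression. Weigh both, since on narrow evidence the less suppressive agonist does better in animals even when it loses after rescue. Settle the order in immunised mice around day eleven.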